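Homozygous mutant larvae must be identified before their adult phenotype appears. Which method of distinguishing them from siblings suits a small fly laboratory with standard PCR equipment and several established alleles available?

Keep the mutation over a balancer with a larval marker, and select the larvae that lack the marker. This is cheap, takes seconds per animal and leaves them alive, with PCR needed only to validate the sorting.

The best marker depends on the chromosome and your microscope:

- With a fluorescence stereomicroscope, use a GFP or YFP version of FM7, CyO or TM3. Dfd-YFP gives a clear signal in the head from late embryogenesis, and Act-GFP also works well in larvae.
- For a third chromosome gene, TM6B carrying Tubby needs no fluorescence. Carriers are short and squat, which is easy to score in third instars and pupae but unreliable earlier. Tubby-marked versions of CyO and FM7 also exist.
- For an X-linked gene, a balancer carrying functional yellow in a yellow mutant background lets you pick mutants by their brown mouth hooks. Sex the larvae too, since the mutants will often be hemizygous males.

Allow about two generations, or three to four weeks at 25 °C, to rebalance. Then collect eggs for four hours on yeasted juice agar, age them to the stage you need, and rinse the larvae before sorting, because food and gut contents autofluoresce. Expect about a quarter to be unmarked, or a third if balancer homozygotes have already died.

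Since you have several alleles, cross two independently derived strong ones, each over a marked balancer. The unmarked larvae are transheterozygotes, which avoids most effects of unrelated recessive mutations on either chromosome.

Validate the sorting once by genotyping about ten larvae of each class, and rear others to confirm the adult phenotype. A deletion or insertion allele is easiest, because it can be scored directly on a gel.

If rebalancing is impractical, process larvae individually and genotype each carcass afterwards. If homozygotes are healthy and fertile, simply keep a homozygous stock and compare it with a control of matched background.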